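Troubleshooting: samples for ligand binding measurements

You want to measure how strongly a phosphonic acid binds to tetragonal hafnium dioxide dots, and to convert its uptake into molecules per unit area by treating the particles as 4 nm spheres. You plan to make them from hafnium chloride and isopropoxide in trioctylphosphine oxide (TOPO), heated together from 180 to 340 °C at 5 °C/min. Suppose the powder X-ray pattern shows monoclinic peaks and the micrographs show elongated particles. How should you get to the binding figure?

Remake the particles first. That ramp produces monoclinic rods in TOPO, so you would be measuring the wrong surface and dividing by the wrong area.

Degas 10 g of TOPO at 120 °C under vacuum for an hour and take it to 340 °C under argon. Only then add 2 mmol of each precursor, premixed in a glovebox, with rapid stirring and an argon counterflow. A hood and shield are needed for the flammable, corrosive vapors. Try a two-hour hold with aliquots, cool to about 80 °C, wash with acetone and centrifuge. Check phase by X-ray diffraction and measure diameters at low electron dose, as high-resolution imaging can make dots monoclinic.

A user asks, "Can I count on that, and what if I still get rods?"

At this scale it gives dots of about 4 nm that diffract as tetragonal, although cubic or some monoclinic material remains possible. Other TOPO lots and larger batches need a matched ramp and hot addition for comparison. If both give rods, check TOPO quality and look for a temperature drop on addition, then try 390 °C. Start the binding measurements once you have dots without monoclinic peaks.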